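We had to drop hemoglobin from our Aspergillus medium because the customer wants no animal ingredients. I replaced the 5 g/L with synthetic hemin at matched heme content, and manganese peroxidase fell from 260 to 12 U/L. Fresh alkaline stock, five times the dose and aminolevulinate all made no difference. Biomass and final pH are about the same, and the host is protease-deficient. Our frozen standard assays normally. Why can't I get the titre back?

My best bet is that you're missing the globin. Removing hemoglobin also took out nearly 5 g/L of protein, and the lack of response to extra hemin or aminolevulinate argues against a simple heme shortage. A. niger can make enough heme for titres like yours, so soy protein alone may restore it. This varies between strains, so confirm it in yours. The protein could have been helping in three ways, likeliest first.

1. It shielded your enzyme. Protease-deficient hosts retain some proteases, and bulk protein may compete for them while also reducing losses at surfaces. Add 5 g/L soy protein from a 50 g/L stock autoclaved for 15 minutes, which can work better than filtering it. Pea or potato protein are fallbacks.

2. It kept heme available. Hemin aggregates in acidic medium however fresh the stock, so a higher dose may just give more precipitate. If soy alone falls short, premix hemin with the plant protein or recombinant albumin, add it in daily portions, and try pH near 6 in a side flask, since higher pH can itself cost titre.

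3. It supplied amino acids during production. This is less likely with unchanged biomass, but 5 g/L soy peptone would cover it.

Before setting up flasks, spike your standard into cell-free broth from the hemin culture and into buffer. Assay immediately and after a night at culture temperature, with and without PMSF plus pepstatin. Gradual loss that the inhibitors reduce points to proteolysis. Immediate loss suggests that leftover hemin or something else in the broth is interfering with the assay, which a clean standard wouldn't reveal, so dilute or desalt and measure again. Full recovery points towards production or heme loading, though it doesn't exclude degradation at the mycelium.

Then run duplicate flasks of no addition, hemoglobin, hemin alone, soy protein alone, and hemin with each of soy protein and peptone. Don't rely on BSA as a diagnostic, because it can fail where soy works and wrongly point you back to heme. Measure activity and pH daily for four days, since matching final values can hide an earlier acid dip. If soy alone matches hemoglobin, drop the hemin. Rescue only with both supports heme delivery, while equal rescue by peptone suggests nutrition or protease repression.

If none works, try 25 °C and an earlier harvest, then yeast-made leghemoglobin as the closest animal-free substitute. Check that the customer accepts soy before optimising around it, as it leaves the medium undefined and complicates purification.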